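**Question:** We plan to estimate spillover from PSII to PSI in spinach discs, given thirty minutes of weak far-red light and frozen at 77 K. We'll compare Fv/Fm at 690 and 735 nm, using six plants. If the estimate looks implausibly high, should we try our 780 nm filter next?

**Best answer:** Either filter asks colour alone to identify an emitter. When two materials shine in one band, the target gets credit for both. Microscopists mapping the elastic protein resilin by its blue glow tend to overestimate it, because the surrounding insect cuticle glows blue too.

Your second emitter is PSII, whose strongly variable fluorescence passes for spillover. Going redder won't escape it. In frozen leaves its emission has a long, smooth tail that outlasts the PSI band, so contamination is lowest near 750 nm and climbs again towards 780.

First measure Fv/Fm at 690 nm and every 10 nm from 730 to 780, and record the Fm spectrum. Detect PSI at the Fv/Fm minimum. Then fit the trough, modelling PSII's share as a declining line divided by Fm, and correct spillover for the share that remains.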